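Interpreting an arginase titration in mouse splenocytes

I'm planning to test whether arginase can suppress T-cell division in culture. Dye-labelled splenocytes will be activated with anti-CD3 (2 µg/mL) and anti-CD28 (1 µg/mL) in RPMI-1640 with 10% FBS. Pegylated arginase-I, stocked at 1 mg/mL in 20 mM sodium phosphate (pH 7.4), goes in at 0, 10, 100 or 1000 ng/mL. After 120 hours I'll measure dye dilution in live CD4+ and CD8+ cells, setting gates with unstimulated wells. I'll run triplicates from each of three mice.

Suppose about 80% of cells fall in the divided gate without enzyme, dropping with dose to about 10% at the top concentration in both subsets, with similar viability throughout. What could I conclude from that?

The phosphate buffer rises with enzyme dose, so could it explain the trend? The top dose is a 1,000-fold dilution of stock, adding 20 µM phosphate to medium that already contains roughly 5 mM. That increase of about 0.4%, at physiological pH, is far too small to affect division or survival.

Similar viability across doses also argues against killing as the explanation, and a graded fall from 80% to 10% divided is a large effect, consistent with the enzyme removing arginine that activated T cells need. You could conclude that pegylated arginase-I suppresses both CD4+ and CD8+ T-cell division in these cultures in a dose-dependent manner, with strong inhibition at 1000 ng/mL.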